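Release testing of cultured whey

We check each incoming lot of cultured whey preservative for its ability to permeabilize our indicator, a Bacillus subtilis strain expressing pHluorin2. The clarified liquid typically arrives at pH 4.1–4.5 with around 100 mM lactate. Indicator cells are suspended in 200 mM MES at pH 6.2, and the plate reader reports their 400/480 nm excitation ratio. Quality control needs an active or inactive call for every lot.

The ratio reflects membrane integrity only while the reporter retains two excitation peaks. Sour, lactate-rich liquids can suppress the signal and remove those peaks even after 1:1 dilution in this buffer, so good lots could fail and poor lots could pass.

1. Bring the whey to pH 6.2 with NaOH, because MES alone is unreliable protection.
2. Incubate it 1:1 with cells for 30 minutes. Run uncultured whey at the same pH and a verified, fully permeabilized control to define the response range.
3. Read 520 nm emission at excitations of 400, 440 and 480 nm. The extra wavelength samples the valley between the peaks.
4. Require F440 to be less than (F400 + F480)/2 in all wells, since a ruined spectrum can yield an ordinary ratio. Otherwise, void the well, measure its pH and retest.
5. Compare valid ratios with the controls to make the call. Lower values indicate more permeabilization.
6. At setup, scan cells given raw and neutralized active whey. The evidence for peak loss is limited to a Listeria sensor, and Bacillus may behave differently.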